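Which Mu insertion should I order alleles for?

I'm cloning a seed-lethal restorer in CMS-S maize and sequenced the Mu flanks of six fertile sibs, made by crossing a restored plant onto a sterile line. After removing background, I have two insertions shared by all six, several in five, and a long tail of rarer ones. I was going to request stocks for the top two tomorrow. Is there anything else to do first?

Stopping at those two could exclude the real gene, because one of your fertile plants may not carry it. Knockouts at many loci rescue CMS-S pollen, and only rescued pollen sires seed, so each cross picks up new restorers. More sequencing won't fix that.

At an exception rate e, a six-of-six rule loses the causal insertion with probability 1 − (1 − e)^6. Illustrative rates of 2–6% put that at roughly 10–30%. Accepting five of six keeps it about 95% of the time even at the higher rate. Put your perfect matches first, but keep all the fives, since a perfect match can reflect linkage or luck.

Next, genotype a bigger family for the whole set. This also lets you estimate e, which isn't well established. Recheck fertile noncarriers by PCR and cross them with a CMS-S heterozygote for your restorer. If about half the kernels are defective, the mutations are allelic and that candidate is in trouble. If the kernels are normal, you have found another restorer and the candidate survives. Then order independent alleles for whatever remains.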